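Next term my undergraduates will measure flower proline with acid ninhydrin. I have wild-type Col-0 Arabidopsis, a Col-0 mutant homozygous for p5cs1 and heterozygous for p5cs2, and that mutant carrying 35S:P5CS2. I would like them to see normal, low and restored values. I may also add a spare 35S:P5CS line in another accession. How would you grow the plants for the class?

Give them 100 mM NaCl twice a week from the onset of flowering until the class harvests them. On ordinary watering, your 35S:P5CS2 mutants will have low floral proline, however promising the young plants seem, and students will miss the restoration.

Treat wild type and untransformed mutants alongside, so the class can distinguish the effects of salt and transgene. Keep a plain-water set too, because unstressed wild type provides your "normal" value. Have everyone sample inflorescences.

Can you count on it? For 35S:P5CS2 in your mutant, yes: salt brings floral proline to about that normal value. Don't promise healthy pollen, since about half stays defective, though salt does not evidently make it worse.

In the other accession, salt is only something to try. Before term, compare that line's inflorescence proline with its untransformed parent's, grown alongside on plain water. If it is clearly higher, water suffices. If not, salt a few plants of each and measure again. Build the practical itself around the three Col-0 genotypes.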